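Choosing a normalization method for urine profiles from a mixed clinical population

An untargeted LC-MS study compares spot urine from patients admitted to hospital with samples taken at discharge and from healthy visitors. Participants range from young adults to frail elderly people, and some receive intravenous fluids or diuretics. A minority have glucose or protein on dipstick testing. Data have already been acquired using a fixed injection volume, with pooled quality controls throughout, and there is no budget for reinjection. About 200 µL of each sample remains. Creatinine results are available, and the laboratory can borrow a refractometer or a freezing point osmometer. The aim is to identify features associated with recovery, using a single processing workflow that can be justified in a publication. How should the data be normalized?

Use probabilistic quotient normalization (PQN) as the primary method, with osmolality as an independent check. Creatinine varies with muscle mass and kidney function, both of which could track recovery, while glucose and protein distort refractometry.

1. Borrow the osmometer and measure every sample after thawing and mixing. Many models need only about 20 µL, but check before planning duplicates.
2. Correct drift using the pooled QCs, then remove features with QC variation above 30% or intensity below about three times the blank. Check detection in each group's most dilute samples, and treat nondetects as censored instead of imputing a constant.
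3. Calculate PQN factors against the median QC profile, using features detected in at least 80% of samples and excluding obvious drug signals.
4. Plot the factors against osmolality and investigate disagreements. Glucose, saline, diuretics and contrast agents can all make osmolality misleading. If dilution differs between admission and discharge, also plot unnormalized intensities against osmolality within each time point. Set aside features that stay flat, since dividing them by either factor can mimic recovery.
5. Log transform and fit mixed models with time point, age, sex, kidney function, fluids and diuretics, plus a random participant effect. Control the false discovery rate, and base recovery claims on the paired admission and discharge samples.
6. Repeat with osmolality normalization, and again without dipstick positive samples, reporting which findings hold.

PQN assumes that most features do not change together. If illness shifts most of the profile, osmolality becomes the better primary method. Neither repairs ion suppression or lost peaks after fixed volume injection, so check that the findings survive excluding the most concentrated and dilute urines.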